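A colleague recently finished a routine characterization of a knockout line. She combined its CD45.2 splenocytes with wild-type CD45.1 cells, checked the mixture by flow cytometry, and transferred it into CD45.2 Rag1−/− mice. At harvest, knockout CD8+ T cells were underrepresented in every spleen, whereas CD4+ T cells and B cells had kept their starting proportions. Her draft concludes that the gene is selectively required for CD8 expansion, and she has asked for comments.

The conclusion needs a group that this experiment lacks. Two wild-type donors can produce the same picture in these hosts, with CD45.1 CD8+ cells ending two to ten times ahead and the other lineages level. Her balanced CD4+ and B cells thus offer no reassurance. Neither does agreement among mice, since the background skew also repeats. It has been described on limited evidence, but she can test for it directly.

She should repeat the transfer with an added arm in which wild-type CD45.2 littermates replace the knockouts, keeping competitor cells, hosts, sex, dose and harvest day identical. For each mouse and lineage, she should divide the final CD45.2/CD45.1 ratio by the injected ratio and take log2. The knockout mean minus the littermate mean estimates the gene's contribution, and its confidence interval should come from an analysis blocked by experiment.

For now, the draft should say that the CD8 deficit is confounded with congenic background. The word "expansion" must also wait for absolute counts and data on division and death.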